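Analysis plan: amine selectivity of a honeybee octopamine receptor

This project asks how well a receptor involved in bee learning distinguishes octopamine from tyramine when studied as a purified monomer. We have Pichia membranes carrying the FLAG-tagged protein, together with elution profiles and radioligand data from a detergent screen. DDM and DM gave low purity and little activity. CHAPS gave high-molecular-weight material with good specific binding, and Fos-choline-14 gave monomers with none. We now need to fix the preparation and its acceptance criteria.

Since no single detergent delivers active monomers, we will pair Fos-choline-14 with a small amount of CHAPS. **Fos-choline-14 will equal or exceed CHAPS by weight throughout purification.** Using mostly CHAPS looks safer, but at 0.5–1%, in four- to fivefold excess, it promotes oligomers and aggregates. It can stay well under its critical micelle concentration of about 0.5% because the other detergent forms the micelles.

1. The base buffer will be 50 mM HEPES at pH 7.4, 500 mM NaCl and 1 µM of a known ligand, with cholesteryl hemisuccinate at one tenth of the detergent weight.
2. Membranes at 2 mg/mL protein will receive 0.25% Fos-choline-14, 0.1% CHAPS (both w/v) and 1 mM PMSF. After five minutes at room temperature, we will centrifuge them for 45 minutes at 100,000 × g.
3. Anti-FLAG capture and gel filtration will both use 0.1% Fos-choline-14 and 0.1% CHAPS. Only monomer fractions will be pooled.
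4. We will measure particle dimensions by negative-stain electron microscopy, as neither uniform appearance nor binding excludes oligomers.
5. For saturation assays only, monomers will be diluted into 0.1% CHAPS with 0.01% cholesteryl hemisuccinate. After incubation with radioligand, they will be precipitated with gamma globulin and PEG, then filtered.
6. We will report the apparent active fraction as Bmax (pmol/mg) × mass (kDa) / 1,000,000. It may be only around a tenth.
7. Should size or binding disappoint, we will titrate CHAPS with Fos-choline-14 unchanged, and take the least CHAPS that keeps the monomers binding.
8. Affinities for both amines will be compared with those of the receptor in mammalian membranes. Yeast membranes can understate affinity ten- to a hundredfold.
9. We will test G protein activation in nanodiscs against empty discs.

These starting values rest on one receptor, MT1, and few mixtures. Whether the ratio or the absolute CHAPS level matters more is unresolved, so every buffer change will require fresh size and binding measurements.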